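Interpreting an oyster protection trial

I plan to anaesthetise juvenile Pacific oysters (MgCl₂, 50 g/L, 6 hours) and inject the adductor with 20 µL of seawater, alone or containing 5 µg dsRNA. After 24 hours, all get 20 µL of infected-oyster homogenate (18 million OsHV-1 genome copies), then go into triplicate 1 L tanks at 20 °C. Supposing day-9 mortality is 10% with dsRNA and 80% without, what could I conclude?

Magnesium chloride relaxes the adductor so that the valves open for injection, and oysters normally recover after returning to clean seawater. Injected dsRNA can induce a broad antiviral response within a day, so it should be active when the challenge arrives. A temperature of 20 °C permits OsHV-1 disease, which typically kills susceptible juveniles within about a week.

Could the long anaesthesia, two injections and foreign tissue be killing the oysters themselves? Both groups receive all of these, and only 10% of the dsRNA group die. That puts a rough ceiling of 10% on deaths from the procedure alone, far too little to explain 80% mortality in the controls. A group given uninfected homogenate would refine that baseline without changing the comparison.

You could conclude that **dsRNA given 24 hours beforehand strongly protects juvenile oysters against this OsHV-1 challenge through day 9**. Mortality falls by 70 percentage points, and the relative percent survival is (1 − 10/80) × 100 = 87.5%. Report the three tank values for each treatment and treat the tank as the unit of replication, since oysters sharing water also share shed virus. If the tanks broadly agree, this is a large and convincing protective effect.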